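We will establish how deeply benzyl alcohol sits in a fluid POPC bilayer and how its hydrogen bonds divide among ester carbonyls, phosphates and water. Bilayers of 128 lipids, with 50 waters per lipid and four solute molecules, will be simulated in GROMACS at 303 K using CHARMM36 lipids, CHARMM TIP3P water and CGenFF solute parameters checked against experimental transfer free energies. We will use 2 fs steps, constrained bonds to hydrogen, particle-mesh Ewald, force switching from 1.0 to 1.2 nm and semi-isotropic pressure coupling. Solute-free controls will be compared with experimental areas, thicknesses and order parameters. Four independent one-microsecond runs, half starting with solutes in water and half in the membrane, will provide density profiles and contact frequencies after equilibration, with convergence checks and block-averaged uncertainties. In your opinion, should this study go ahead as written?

A simulated density profile reflects the force field and the configurations visited, so I first ask whether a convincing interfacial peak could appear without a real preference for that depth. Solutes trapped near their starting positions could produce one. Here, however, runs begin in both water and membrane, and trapping would show up as disagreement between them. As a rough estimate, a molecule this small should reorient and explore the interface within nanoseconds to tens of nanoseconds, with hydrogen bonds exchanging faster. Sixteen microseconds of combined solute trajectories should therefore sample both properties well.

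A wrongly balanced solute model could also give a reproducible but misplaced peak. Checking against experimental transfer free energies addresses the most important part of that risk. It does not guarantee exact competition between carbonyl, phosphate and water acceptors, particularly with fixed charges, but that is an ordinary limit of the method, and I see nothing unusual about this neutral aromatic alcohol that would aggravate it. The water model, force switching, constraints and time step suit CHARMM36, and the solute-free controls would expose incorrect packing. POPC is comfortably fluid at 303 K.

Could the solute alter the environment being measured? Benzyl alcohol fluidizes membranes, but four molecules among 128 lipids is only about three mole percent, so substantial disordering, aggregation or stress from unequal leaflet occupancy seems unlikely. A patch this small has little undulation to smear the depth profile, and fifty waters per lipid provide a proper aqueous region. Molecules spending time there will contribute water contacts, but the same trajectories record their depth, so those contacts are distinguishable from hydration within the bilayer. The single hydroxyl donor also makes assigning partners straightforward.

I would go ahead as written. None of these risks looks large enough to justify a change, and I am fairly confident that the study will give a converged depth distribution and hydrogen-bond breakdown, with the exact percentages more dependent on the model than the overall location.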